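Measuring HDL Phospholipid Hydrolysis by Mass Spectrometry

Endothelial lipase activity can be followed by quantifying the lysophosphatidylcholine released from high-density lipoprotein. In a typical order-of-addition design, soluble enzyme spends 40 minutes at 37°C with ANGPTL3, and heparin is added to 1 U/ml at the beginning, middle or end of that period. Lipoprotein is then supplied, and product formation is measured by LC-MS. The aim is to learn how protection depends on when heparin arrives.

Every schedule requires a partner tube without ANGPTL3 that receives heparin at the same moment and is incubated equally long. Calculate inhibition as 1 − (sample rate / partner rate). A single shared control is inadequate because heparin, while blocking ANGPTL3, can itself shorten the enzyme's half-life by roughly 40%. Earlier addition therefore brings more spontaneous loss, which would be misread as incomplete protection. Support for this destabilization is still narrow, so check its size by comparing the partner tubes with one another.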